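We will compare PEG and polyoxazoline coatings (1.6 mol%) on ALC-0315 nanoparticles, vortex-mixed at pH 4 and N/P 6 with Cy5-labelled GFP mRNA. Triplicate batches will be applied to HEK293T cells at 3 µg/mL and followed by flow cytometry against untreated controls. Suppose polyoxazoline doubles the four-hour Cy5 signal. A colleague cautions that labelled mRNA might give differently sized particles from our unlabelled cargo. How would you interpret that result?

Assembly at pH 4 is driven mainly by attraction between protonated ALC-0315 and the RNA's phosphate backbone. Cy5 adds hydrophobic groups to a minority of nucleotides but leaves the RNA's length and charge largely intact, and at N/P 6 the lipid is in large excess. Size should depend much more on mixing and the polymer coating. Both formulations also carry the same labelled cargo, so the dye would have to alter one selectively, and substantially, to create a twofold difference. That is unlikely. The coatings may themselves give different sizes, but this would be a real formulation difference that should persist with unlabelled RNA.

A separate consideration is that Cy5 reports RNA whether it is surface-bound, endosomal or cytosolic. At four hours and 37 °C, much of it should be internalised, but only a small fraction will have escaped endosomes.

The result is best read as roughly twice as much cell-associated mRNA with polyoxazoline, most likely through greater uptake, and the ranking should carry over to unlabelled cargo. The colleague's concern does not overturn that reading. Whether protein production also rises is a separate question for the GFP channel.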